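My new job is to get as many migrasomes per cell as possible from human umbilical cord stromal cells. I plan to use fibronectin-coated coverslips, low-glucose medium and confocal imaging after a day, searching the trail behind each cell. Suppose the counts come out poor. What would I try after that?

Both my preparation and my search assume a single origin for the thing I want. If it has another origin, I could be failing to encourage it and also failing to see it. Here the coating and the trail search both presume locomotion, so I might dismiss cord cells as poor producers without having tested them fairly.

Human marrow stromal cells make migrasomes even when they go nowhere, by drawing back their edges. Their 24-hour yield is higher on poly-L-lysine than on fibronectin, probably thanks to better fibre attachment. I can't assume that for cord cells, but I can check it.

I'll prepare both coatings at 5 µg/cm², fix at 24 hours and stain with wheat germ agglutinin. I'll search right around each cell, taking over 50 per coating in three independent runs, and keep the surface whose median is reliably higher.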